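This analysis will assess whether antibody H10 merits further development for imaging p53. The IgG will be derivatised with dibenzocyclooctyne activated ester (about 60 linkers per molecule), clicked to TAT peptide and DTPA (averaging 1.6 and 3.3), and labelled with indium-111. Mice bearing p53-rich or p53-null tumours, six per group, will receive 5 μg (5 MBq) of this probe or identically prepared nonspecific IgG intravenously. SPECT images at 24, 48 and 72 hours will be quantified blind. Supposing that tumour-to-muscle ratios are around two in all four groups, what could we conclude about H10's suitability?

Equal ratios in all four groups would mean that the injected probe showed no detectable p53-dependent accumulation. A ratio of about two is readily explained by leaky tumour vessels, residual blood activity and nonspecific uptake. Whether this says anything about H10 depends on whether the antibody survived its preparation.

The activated ester reacts with lysines, of which an IgG has roughly 80 to 90. A few linkers would usually be tolerated, but 60 means that most accessible amines have been acylated, probably including any in or near the binding sites. The modest TAT and DTPA numbers offer no reassurance, because they account for only about five linkers. Some 55 bulky, hydrophobic groups remain, each replacing a positive charge. Substantial loss of binding through obstruction or distortion is therefore likely.

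The same loading also favours aggregation and rapid clearance by the liver and spleen, leaving less probe to enter tumour cells and reach nuclear p53. The identically prepared control would share this behaviour, but it cannot reveal lost affinity, since inactivated H10 would simply behave as another nonspecific IgG. Poor escape from endosomes could also limit an intact probe, although that can only be assessed once binding is established.

The result would therefore show that this conjugate fails, while leaving H10's suitability undecided, with over-modification the leading suspect. Before any mice are used, the finished conjugate should be compared with unmodified H10 for binding to immobilised p53, its immunoreactive fraction measured, and aggregation checked by size-exclusion chromatography. It should be remade with roughly five or six linkers per antibody, or by site-specific attachment to the Fc region. Only a negative result with a monomeric probe that still binds p53 and reaches the cell interior would count against H10.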